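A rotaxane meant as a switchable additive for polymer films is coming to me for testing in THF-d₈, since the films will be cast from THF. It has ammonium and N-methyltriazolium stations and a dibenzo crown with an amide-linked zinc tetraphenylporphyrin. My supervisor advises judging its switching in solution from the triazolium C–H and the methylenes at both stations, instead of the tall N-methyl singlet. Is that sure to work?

Yes, those signals behave normally with this porphyrin on the crown, and they are the right ones to use. The main switching shifts in THF are similar to those in dichloromethane. The one thing short of a guarantee is that the ring position deduced from them has never been set against an independent measurement.

Left to myself, I would have waited for the singlet to move upfield, as in an ordinary shuttle. With this crown it moves downfield on deprotonation, by half a ppm or so. I would have sent a functioning additive back as faulty. The other signals avoid that trouble because charge and hydrogen bonding to the crown largely determine where they appear.

First I need a spectrum of the protonated compound in THF-d₈, with the triazolium C–H, the methylene next to it and the methylenes flanking the ammonium all assigned.

Next I add base, take another spectrum, and subtract each starting shift from the new one. Using the dichloromethane values as a guide, I want about +1.5 ppm for the C–H, about +0.7 ppm for its methylene neighbour and about −1.2 ppm for the ammonium methylenes, with positive meaning downfield. Agreement among all three matters more than hitting those numbers exactly.

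Then I reprotonate and take a last spectrum to see whether each comes back near its starting value.

I will log the methyl as well, with a note that downfield is expected, so that nobody mistakes it for a fault. It may reflect the loss of a folded porphyrin–triazolium contact, but these three spectra cannot establish that.

Conflicting signals or a poor return will mean that I keep the sample back with reversible switching unconfirmed. If all three make the round trip, I will sign it off as switching in solution and pass it on for casting.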